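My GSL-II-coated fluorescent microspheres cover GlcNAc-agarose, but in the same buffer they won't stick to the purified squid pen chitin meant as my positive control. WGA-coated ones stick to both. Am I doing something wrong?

Probably not. This is what I'd expect from the two lectins' specificities, and untreated chitin is simply a poor positive control for GSL-II.

GSL-II recognizes terminal, nonreducing GlcNAc. GlcNAc-agarose presents that at high density, but chitin has only one such end per long chain, and many are buried, so a microsphere probably can't reach enough at once to hold on. WGA also binds internal GlcNAc residues, so it finds sites all along the exposed chains. Your results already suggest that the GSL-II survived coupling and that the chitin surface is accessible.

For the next run, I'd do the following:

1. Use GlcNAc-agarose as the GSL-II positive control, and keep the squid pen for WGA. Stay with your current buffer, since both work in it.

2. Confirm specificity by preincubating the GSL-II spheres with 100 to 200 mM GlcNAc for 30 minutes and keeping it present during binding. Coverage should fall sharply, while the same concentration of galactose should do little. Add the sugar first, because multivalent spheres are much harder to remove than to block.

3. Include plain agarose and BSA-coated spheres to check for sticking to the matrix or through the particle surface. If both are clean and GlcNAc competes, your reagent is ready to use.

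If the control must be chitin, partially digest it with an endo- and exochitinase mixture, such as Trichoderma viride chitinase, since internal cuts create new ends. Conditions for squid pen need testing, so start with 0.1 to 1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes. Wash thoroughly, because released sugars compete, and look for binding that GlcNAc blocks, with untreated chitin alongside.

Alternatively, try chitooligosaccharides coupled through their reducing ends, which leaves the correct end exposed. For a glycoprotein control, use fetuin treated with sialidase and beta-galactosidase to uncover terminal GlcNAc. Partial acid hydrolysis of the squid pen may also create more ends, but it makes a less reproducible standard.

If your real aim is to detect chitin in samples, switch to a chitin-binding domain probe, such as the one from Bacillus circulans chitinase A1. WGA also works, though it binds other GlcNAc-containing and sialylated glycans too. Either way, a sample that fails to bind your GSL-II spheres could still contain plenty of chitin.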